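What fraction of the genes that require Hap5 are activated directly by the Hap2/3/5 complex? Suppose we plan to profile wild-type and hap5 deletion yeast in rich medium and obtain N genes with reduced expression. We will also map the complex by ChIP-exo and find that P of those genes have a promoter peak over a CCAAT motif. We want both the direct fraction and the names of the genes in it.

Reporting P/N would tend to understate direct control. A peak requires both occupancy and detection. If D genes are direct and each is detected with probability r, then, ignoring false peaks, P ≈ rD. Thus D ≈ P/r, and about P(1 − r)/r direct genes lack peaks.

ChIP-exo can miss roughly a third of this complex's sites. Genes at those sites depend on it about as often as genes at sites shared by ChIP and footprinting, so selecting responsive genes does not remove the loss. Assuming one site per promoter, r = 2/3 implies one hidden target for every two found.

Estimate r as the share of independently established targets recovered, assuming they are representative. Arithmetic cannot name the hidden genes, so first consult another high-quality ChIP map, which can reveal most of them. Its detection is also imperfect, so double negatives may still be bound.

Report P/(rN) as a rough estimate, and retain dependent genes with proximal motifs as candidates. If known targets elude both maps, footprint or mutate those motifs before declaring the genes indirect.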